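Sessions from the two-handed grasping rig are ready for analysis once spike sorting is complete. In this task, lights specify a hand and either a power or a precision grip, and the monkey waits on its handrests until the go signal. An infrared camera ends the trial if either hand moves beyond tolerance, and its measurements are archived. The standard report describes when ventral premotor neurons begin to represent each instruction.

1. Load both hands' luminance and centroid traces from accepted trials. Movements below tolerance remain in these trials and can evoke firing that resembles instruction coding.
2. Reference the traces to a period before the lights come on, because a reference during the cue can absorb an early twitch.
3. For each monkey, predict the instructed hand from motion throughout cue and delay, using cross-validated linear discriminant analysis against a shuffled-label baseline. This is the essential test, since even minute motion matters when it differs between conditions.
4. Repeat for grip, because one instruction can be affected while the other is spared.
5. Overlay each hand's traces on that monkey's tuning. Averaging the hands can obscure a one-sided habit.
6. Base planning claims on tuning found in monkeys whose motion is uninformative. Mark tuning in the rest as possibly movement-related, since coincidence in time does not establish cause.
7. State what remains open. Isometric contraction requires electromyography, and sessions with missing traces leave small movements unexcluded.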